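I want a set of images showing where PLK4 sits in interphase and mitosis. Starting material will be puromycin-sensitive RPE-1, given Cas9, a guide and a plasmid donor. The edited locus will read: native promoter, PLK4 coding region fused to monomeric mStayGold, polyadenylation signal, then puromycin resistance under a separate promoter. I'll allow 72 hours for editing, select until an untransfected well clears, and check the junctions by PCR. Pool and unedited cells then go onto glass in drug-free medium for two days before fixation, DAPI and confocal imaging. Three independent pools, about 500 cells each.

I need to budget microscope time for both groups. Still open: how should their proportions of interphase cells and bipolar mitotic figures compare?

Your RPE-1 cells should cycle in roughly 20 hours and spend 30 to 60 minutes recognisably in mitosis, so only a few percent will be dividing at fixation.

The main biological question is whether the edit changes PLK4 dosage, since it adds a tag and replaces the native 3′ untranslated region. Excess PLK4 produces extra centrioles, too little causes their loss, and either can trigger p53-dependent arrest. However, you retain the native promoter, the tag is monomeric, and PLK4 limits its own abundance by triggering its degradation. Many edited cells will also keep an untagged allele. Shifting your proportions appreciably would take a sustained defect in much of the pool, which seems unlikely, although bipolar spindles alone won't prove normal centriole numbers.

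Editing and selection can also slow growth, but cutting will be roughly a week or more behind you, and two drug-free days allow about two cycles of recovery. Little effect should remain if both groups are similarly subconfluent.

I would expect about the same proportions in both groups: roughly 96 to 98% interphase and 2 to 4% mitotic, with nearly all established mitotic figures bipolar. Each 500-cell sample should give around 10 to 20 mitoses, or 30 to 60 across three pools, with only some at metaphase or anaphase. Budget equal scanning time for edited and unedited cells, adding fields if you want several examples of every stage.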